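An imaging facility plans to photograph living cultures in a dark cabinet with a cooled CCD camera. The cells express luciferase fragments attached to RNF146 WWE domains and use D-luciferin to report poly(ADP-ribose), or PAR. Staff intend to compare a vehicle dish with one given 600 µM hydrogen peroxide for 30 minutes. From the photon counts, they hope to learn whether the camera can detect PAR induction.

Start from where the photons originate. Model the background-subtracted count at dose d as C(d) = k × A(d) × Q(d), where k covers cell number and optics, A is assembled luciferase per cell, and Q is its relative light output, with Q(0) = 1.

Dividing the treated mean by the vehicle mean cancels k for comparable dishes, leaving F = [A(d)/A(0)] × Q(d). Thus F follows PAR only while Q stays near one. With this kind of reporter, signal grows over approximately 12.5–50 µM peroxide and is suppressed thereafter, possibly through oxidation. At 600 µM, F may be one or less despite abundant PAR. No camera can recover photons that were never emitted.

Next, put the nonbinding WWE substitution R163A on the N-terminal fragment in a matched line. Assembly no longer follows PAR, so this line's F approximates Q.

The procedure follows directly. Expose replicate dishes of both lines for 30 minutes to a twofold series spanning about 3–200 µM, since the turning point may move with culture conditions. Change to medium containing 150 µg/mL D-luciferin and image after four minutes. Judge the camera at a dose where sensor F is still increasing and mutant F remains near one.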